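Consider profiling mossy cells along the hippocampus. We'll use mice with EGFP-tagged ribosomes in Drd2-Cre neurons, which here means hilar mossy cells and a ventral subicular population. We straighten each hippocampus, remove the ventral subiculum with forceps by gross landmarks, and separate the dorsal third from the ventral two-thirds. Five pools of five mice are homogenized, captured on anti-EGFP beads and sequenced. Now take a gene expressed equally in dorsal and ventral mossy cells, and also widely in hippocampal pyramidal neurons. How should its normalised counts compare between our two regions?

The anti-EGFP beads capture tagged ribosomes with their attached mRNAs, so each library mainly represents what the Cre-expressing neurons in that piece of tissue are translating. Most pyramidal neurons carry no tag and contribute only through nonspecific binding, which washing keeps low. After normalisation, we are measuring a transcript's share of the captured RNA. The larger ventral piece may supply more mossy cells and more RNA, but that alone does not raise the share.

We might wonder about the ventral subiculum, since dissection by gross landmarks will probably leave some tagged neurons behind, and their transcripts will enter only the ventral libraries. Those neurons, however, add to the library total as well as to the counts for our gene. The ventral value becomes a weighted average of the gene's abundance in mossy cells and in the leftover subicular cells, and it shifts only to the extent that the two differ.

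As a rough illustration, suppose the remnants supply a tenth of the captured ventral RNA. If they express the gene at the mossy cell level, nothing changes. At twice that level, the ventral count rises by 10%, and at half, it falls by 5%. To produce a false twofold enrichment, they would need to express it about eleven times as strongly as mossy cells do. Such a contrast is quite plausible for a subicular marker that mossy cells barely express, but we have no reason to expect it for a gene shared by mossy cells and pyramidal neurons generally. Pooling five mice also smooths out the occasional poor dissection.

We therefore expect similar normalised counts in the dorsal and ventral samples, with a ratio near one and a log2 fold change near zero, allowing for ordinary scatter among the five pools.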